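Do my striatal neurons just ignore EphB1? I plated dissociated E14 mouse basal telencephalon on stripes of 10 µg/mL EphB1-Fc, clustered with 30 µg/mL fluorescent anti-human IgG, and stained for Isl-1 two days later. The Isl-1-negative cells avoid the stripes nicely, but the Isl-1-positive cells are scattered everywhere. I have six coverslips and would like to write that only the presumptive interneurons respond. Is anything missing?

Repeat the assay at 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL antibody, alongside your present condition. Holding a migrating cell on a stripe can take more protein than turning one away, so your interneurons only show that the coating is sufficient for repulsion. At the higher dose, expect striatal neurons to collect on the stripes while interneurons keep avoiding them.

Give each dose an Fc-only control matched in molarity and antibody concentration. Count Isl-1-positive and Isl-1-negative somata separately, divide by the area on or off the stripes, and use those densities to calculate D_on/(D_on + D_off). You want a dose that separates the two populations on either side of 0.5 while controls stay near it.

If the striatal cells still look uniform, stain for Src phosphorylated at tyrosine 418. A difference between cells on and off stripes suggests detection and justifies more protein. If they accumulate, film them before calling it arrest, since attraction or adhesion could look identical. The exact threshold is unknown, so check both doses with your own lot.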